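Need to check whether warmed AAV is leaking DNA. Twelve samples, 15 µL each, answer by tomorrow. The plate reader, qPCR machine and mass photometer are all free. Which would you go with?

I'd use the plate reader with SYBR Gold, which lights up escaped DNA and gives you an answer within two hours.

Dilute 2 µL of each sample into 50 µL of 1× dye in TE, in duplicate, in a black 384-well plate. Leave for 10 minutes in the dark and read at about 495/540 nm. Include buffer blanks, unwarmed vector and vector heated to 95°C for 10 minutes, then express the rise over unwarmed as a percentage of that maximum. Add dye after cooling, and check the controls separate well before committing your samples.

If the signal is weak, likely below about 10¹¹ vg/mL, use the remainder for qPCR with and without DNase. Mass photometry is better for following up whether capsids emptied or broke apart.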